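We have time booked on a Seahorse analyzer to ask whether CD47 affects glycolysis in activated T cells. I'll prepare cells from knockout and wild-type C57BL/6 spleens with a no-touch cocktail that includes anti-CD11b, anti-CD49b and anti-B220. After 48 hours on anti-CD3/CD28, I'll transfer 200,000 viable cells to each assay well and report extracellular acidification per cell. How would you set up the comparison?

Run a flow panel of viability, CD3, CD4, CD8 and NK1.1 on both genotypes, first on the fresh isolates and then on the suspensions you load. The analyzer sums every cell's activity, and normalizing to total count cannot tell you whose activity it was.

Your cocktail leaves behind immature NK cells that express none of those three targets. CD47 knockouts start with more, and their NK cells also divide more during anti-CD3/CD28 culture. Fewer T cells could reduce the signal, while growing NK cells could add to it.

Use Fc block and a whole-spleen control, and quantify NK1.1+ cells negative for CD3, CD4 and CD8. Start cultures with the wanted T-cell number divided by the CD3+ proportion. At 48 hours, when CD3 is downregulated, count T cells as NK1.1-negative events bearing CD4 or CD8.

You cannot gate an acidification trace, so if the mixtures differ, sort CD4+ and CD8+ cells from both genotypes before activation and confirm their purity. The metabolic impact of carryover is uncertain, so run sorted and kit-only cells side by side.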